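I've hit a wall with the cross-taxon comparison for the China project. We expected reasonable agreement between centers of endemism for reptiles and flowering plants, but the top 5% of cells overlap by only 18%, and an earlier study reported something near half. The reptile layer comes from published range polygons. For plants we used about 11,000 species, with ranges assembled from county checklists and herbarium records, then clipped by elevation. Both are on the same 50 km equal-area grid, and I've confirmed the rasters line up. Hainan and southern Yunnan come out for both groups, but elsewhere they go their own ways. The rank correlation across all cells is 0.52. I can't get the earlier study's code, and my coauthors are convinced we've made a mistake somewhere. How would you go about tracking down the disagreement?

I doubt there's a mistake. A correlation of 0.52 can accompany poor overlap in the extremes, and your layers are built differently. Elevation clipping shrinks mountain plant ranges, while county records reflect collecting effort.

First match the earlier study's grain, threshold, species set and overlap definition. An 18% intersection over union equals about 31% of either hotspot set. Check too that both layers treat ranges beyond China alike, since truncation creates false border endemics.

Then change one thing at a time: unclip the plants, degrade reptiles to counties, and try 100 and 200 km grids and a 10% cutoff. Whichever moves overlap most is your lead.

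For your coauthors, recalculate a few cells by hand. If disagreement persists in well-collected areas, especially plant-only hotspots in the cold Hengduan Mountains, it's probably biology.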